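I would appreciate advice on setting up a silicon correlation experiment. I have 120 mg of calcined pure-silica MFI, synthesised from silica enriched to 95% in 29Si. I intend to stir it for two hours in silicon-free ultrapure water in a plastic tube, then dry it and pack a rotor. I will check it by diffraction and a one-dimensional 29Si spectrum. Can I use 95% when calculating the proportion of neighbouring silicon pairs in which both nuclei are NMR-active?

An isotope enrichment is the fraction of one element's atoms that are a given isotope, so diluting it takes another source of that element. Your label is on silicon and your water supplies none. The stated 95% still applies.

Washing is a concern when the label is on oxygen. Pure-silica zeolites such as MFI and CHA exchange framework oxygen with room-temperature water despite being hydrophobic, and CHA loses its oxygen label to ordinary water. Diffraction and 29Si NMR cannot reveal that change, so an oxygen-labelled batch would call for a trial against a dry control and a new enrichment measurement. Swapping oxygen atoms leaves your silicon isotope ratio alone, and you need neither step.

Wash and dry the powder as you describe. Use the diffraction pattern to confirm crystallinity and the one-dimensional spectrum to look for lasting silanol defects, which are jobs they do well. With the isotope distributed randomly, the fraction of pairs with two active nuclei is 0.95 × 0.95, or about 90%. Pack the rotor and set up the experiment with that value.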